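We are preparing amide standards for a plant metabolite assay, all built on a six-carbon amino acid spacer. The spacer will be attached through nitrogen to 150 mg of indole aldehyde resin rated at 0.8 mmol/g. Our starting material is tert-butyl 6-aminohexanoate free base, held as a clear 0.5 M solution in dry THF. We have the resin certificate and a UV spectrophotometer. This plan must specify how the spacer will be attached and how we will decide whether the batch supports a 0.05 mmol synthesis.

**Choice of conditions.** We will use conventional reductive amination in THF with trimethyl orthoformate. That approach runs into trouble with unprotected ω-amino acids, which barely dissolve in THF or dichloromethane. Those compounds call for 3:2 acetic acid/methanol, where a large excess of 3 Å molecular sieves gives better loading than orthoformate. Our spacer is an ester, cannot form a zwitterion, and is already dissolved in THF, so there is no reason to change solvent.

**Preparation.**

1. We will swell the resin, which carries 0.12 mmol of aldehyde, in dry THF for 30 minutes and drain it.
2. We will add 1.2 mL of amine stock (5 equivalents) and 1.2 mL of trimethyl orthoformate, then shake overnight at room temperature.
3. We will add 5 equivalents of NaBH3CN in THF, followed by 5 equivalents of acetic acid, and agitate for about 4 hours. The vessel will be vented in a fume hood because hydrogen and HCN may be released. All liquids will go to cyanide waste.
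4. We will wash with THF, methanol, dilute DIPEA in DMF, and DMF.
5. We will protect the resulting secondary amine with 3 equivalents of Fmoc-OSu and 9 equivalents of DIPEA in DMF for 2 hours. The carboxyl is already protected.
6. We will rinse with DMF, methanol and dichloromethane, then dry to constant weight.

**Measurement.** Two weighed portions will be treated with piperidine, and the solutions will be read against a reagent blank at 301 nm in a 1 cm cell. Loading in mmol/g will be calculated as absorbance × volume (mL) × dilution factor / (7.8 × resin mass in mg).

**Decision.** Dividing 0.05 mmol by the mean loading gives the grams of resin required. If at least that much remains, synthesis will begin. Otherwise, we will load and assay an additional batch.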